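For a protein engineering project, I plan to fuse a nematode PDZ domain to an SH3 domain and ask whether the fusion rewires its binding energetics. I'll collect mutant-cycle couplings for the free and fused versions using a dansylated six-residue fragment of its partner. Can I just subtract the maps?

Subtract them at two peptide lengths. Run identical cycles on both proteins with your fragment and with one extended along the partner's native sequence.

In PSD-95, short dansylated CRIPT gives largely opposite couplings for isolated and multidomain PDZ3, while extended CRIPT gives weaker, more similar maps. It isn't established whether the extra residues or the dye's placement does this. Your fusion needs checking for the same behavior, since one short probe could overstate general rewiring.

Attribute differences that exceed error at both lengths to the fusion, limiting the claim to those ligands.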